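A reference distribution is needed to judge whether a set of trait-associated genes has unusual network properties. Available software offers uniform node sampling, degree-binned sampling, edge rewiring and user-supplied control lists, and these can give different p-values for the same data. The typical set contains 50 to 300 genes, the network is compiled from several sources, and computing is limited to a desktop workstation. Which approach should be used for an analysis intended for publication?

Use degree-binned sampling as the primary null, because most network measures track degree and compiled networks favour well-studied genes. Draw 10,000 sets from genes the study could have detected, merging adjacent bins until each holds about 100. Precomputing node measures keeps this easy on a desktop. Report the effect size and the empirical p-value, (b + 1)/(N + 1), where b of N draws are at least as extreme.

Before attributing a difference to the trait, also supply 1,000 function-matched control lists, since functions differ in topology even after degree matching or systematic screening. Genes carry several annotations, so swap genes in random non-trait sets, keeping swaps that improve the match across a few dozen broad GO process terms.

If degree itself is the question, replace degree bins with controls matched on publication count, gene length and expression. Degree-preserving rewiring is a useful secondary check for connectivity within the set, but it destroys clustering and can exaggerate significance. Uniform sampling serves only as a descriptive baseline.

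Fix the primary null beforehand, report the alternatives tried, and confirm the result in one systematically screened network.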